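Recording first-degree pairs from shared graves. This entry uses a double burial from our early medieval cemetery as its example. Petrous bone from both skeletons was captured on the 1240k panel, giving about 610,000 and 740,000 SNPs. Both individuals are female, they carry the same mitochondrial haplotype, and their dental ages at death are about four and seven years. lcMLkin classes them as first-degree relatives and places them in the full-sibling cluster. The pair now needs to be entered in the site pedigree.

1. Ask whether either individual could be the other's parent. lcMLkin can overestimate k0, the fraction of the genome with no allele identical by descent, enough to put a parent and child among the siblings, even above 500,000 SNPs each. Whenever both relationships are possible, we therefore examine shared segments and mismatch rates along the chromosomes before assigning generations.

2. Read the ages at death, because parenthood requires surviving to puberty. These girls died at about four and seven, so neither was a mother. Full sisterhood is the only one of the two relationships left, and it agrees with the cluster.

3. Accept the lcMLkin call and enter the girls as sisters in one generation. Imputation and chromosome profiles are unnecessary for this decision, since the alternative they would test is already excluded.

4. Give them a shared mother and father, marked as unsampled if necessary, and compare their sharing with the other burials as usual. Record the dental ages beside the call so that a later reader can see why it is secure.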